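"No plaques, so not a host" is a tempting reading of a phage spot test that gives only a cloudy patch. Yet some such bacteria do produce new phage, as counts in broth reveal. A plaque needs successive rounds of infection to spread through agar, and replicate plates can all agree in missing the host.

In general, a test that requires more than the process under study loses true positives, and repetition does not recover them.

**Worked case**

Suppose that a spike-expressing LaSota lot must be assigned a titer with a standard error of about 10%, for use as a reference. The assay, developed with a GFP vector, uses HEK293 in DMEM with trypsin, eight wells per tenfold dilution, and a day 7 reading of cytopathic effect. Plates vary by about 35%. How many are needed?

The arithmetic suggests about twelve independent plates, but it addresses only scatter. An infected well with an almost normal monolayer is the counterpart of the host without plaques. This vaccine tends to produce just isolated rounded cells on HEK293, so twelve plates would give a precise underestimate. Missing one positive well per plate lowers it by about 25%, well beyond the error sought.

Unlike the phage worker, we can keep the assay format and change the cells and medium. Success with GFP does not qualify HEK293 for this construct, and DF-1 may show nothing at all. Seed 15,000 adherent Vero cells per well in glutamine-supplemented, serum-free VP-SFM. Infect the next day with 1 µg/mL TPCK-trypsin, also given to mocks, and score aggregates or monolayer disruption on days 4 and 7. Estimate the scatter from those plates, and if it remains near 35%, run about twelve.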